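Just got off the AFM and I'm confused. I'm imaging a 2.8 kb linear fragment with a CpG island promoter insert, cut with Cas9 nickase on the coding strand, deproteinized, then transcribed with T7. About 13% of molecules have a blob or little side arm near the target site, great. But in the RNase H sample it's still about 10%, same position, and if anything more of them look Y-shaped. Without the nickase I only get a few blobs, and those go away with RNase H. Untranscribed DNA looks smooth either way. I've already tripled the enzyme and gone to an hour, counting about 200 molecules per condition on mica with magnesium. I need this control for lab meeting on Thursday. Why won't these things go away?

My best bet is that RNase H has worked and what remains is DNA. At a nick, the R-loop can peel the coding strand away as a flap with a free end. A GC-rich flap can fold on itself, probably into ordinary hairpins, and fail to reanneal once the RNA is gone, leaving an arm beside a flexible gap, hence the Y. Without the nick, that strand is tethered at both ends and zips back readily. Also, 13% and 10% are indistinguishable with 200 molecules each, so I would stop adding enzyme.

The quickest test is to exchange the RNase H sample into Tris with EDTA and 50 mM LiCl, heat to 70 °C for 10 minutes, and cool slowly. Heat loosens hairpins and lithium supports quadruplexes poorly, so this favors reannealing. Return it to your magnesium buffer for imaging, and treat an undigested sample alike. Losing the arms only in the digested sample supports a folded flap, though very stable folds may survive. You can also compare S1 alone with S1 plus RNase H on agarose, adding the enzymes together to catch transient gaps. An exposed template should break much more with both, giving a sharp fragment ending at the nick and a downstream smear, while most DNA stays full length. Use an S1 dose that spares nicked, untranscribed DNA, since S1 can cut opposite nicks.

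Less likely, the arms contain RNA that RNase H cannot digest, such as transcript held in a quadruplex with the flap. Try RNase A in low salt, or use labeled UTP to see whether RNA stays with the fragment. Stalled polymerase could also leave blobs, so add proteinase K and a cleanup after transcription if you don't already.

For Thursday, I would run an S9.6 supershift or dot blot before and after RNase H to test hybrid removal independently of shape. Losing that signal while the arms remain means your control worked. Show that beside your unnicked and untranscribed controls, scoring blobs and Y shapes separately and blind. If time allows, also try RNase H during transcription, at about 5 units per µg of DNA, which may remove hybrids before long flaps develop.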